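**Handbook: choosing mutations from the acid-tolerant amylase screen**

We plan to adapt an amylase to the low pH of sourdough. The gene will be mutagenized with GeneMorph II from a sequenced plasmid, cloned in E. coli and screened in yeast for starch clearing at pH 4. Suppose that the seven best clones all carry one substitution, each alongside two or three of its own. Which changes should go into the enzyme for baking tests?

1. **Save some of the pool that enters the screen.** A mutation can dominate an error-prone PCR library before selection, so even seven otherwise different winners can share a change that does little. The plasmid's sequence does not establish the library's starting frequencies.
2. **Sequence about four random, unscreened clones from that pool.** This is the deciding step, since it shows whether the substitution turns up without any demand for acid tolerance.
3. **If they carry it, treat it as probable background.** Look first at the changes that differ between winners, such as chemically similar substitutions clustered in one region.
4. **If none carries it, keep it as a candidate.** Four clones can miss a moderately common variant, so read more before reporting enrichment.
5. **Put each candidate, including the shared one, alone into a sequence-verified parent.** Comparing the two at pH 4 separates useful changes from passengers.
6. **Retest failed unshared candidates in a parent carrying the shared change.** They may need it in order to work. Send those that beat their matching parent for baking tests.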